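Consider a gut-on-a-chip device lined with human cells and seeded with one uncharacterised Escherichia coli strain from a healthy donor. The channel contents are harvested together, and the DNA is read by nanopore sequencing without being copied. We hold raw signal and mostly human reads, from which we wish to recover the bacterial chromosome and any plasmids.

Let the run contain B bacterial bases and H human bases, of which a fraction f escapes alignment. Subtraction leaves B + fH. Since H far exceeds B, even a small f lets human sequence rival the target. Being rich in repeats, it generates branched contigs and artificial plasmids. Random sampling shrinks both terms equally, so we need a property belonging to B alone.

Dam methylation supplies one. A read of length L has about L/256 Dam sites, mostly bearing 6-methyladenine if it came from E. coli and essentially none if human. Those sites are found in the read itself, so no bacterial reference is required.

Hence, basecall with a 6-methyladenine model. For each unaligned read, count M sites with probability above 0.8 and U below 0.2. Keep it when M + U ≥ 3 and M/(M + U) ≥ 0.5, and assemble the kept reads. Depth equals their total length over genome size.

These thresholds are untested defaults, so verify that human-aligned reads rarely pass and compare with an unfiltered assembly. Site-poor plasmids may fail the first inequality, so check excluded reads and use PCR before concluding that one is missing.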